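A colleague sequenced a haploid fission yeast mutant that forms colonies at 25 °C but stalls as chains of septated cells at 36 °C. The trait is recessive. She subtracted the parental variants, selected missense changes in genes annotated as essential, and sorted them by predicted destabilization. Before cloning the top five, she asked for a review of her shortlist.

Failure to grow in the heat can mean either that heat disables a necessary protein or that heat makes an optional protein necessary. Her shortlist covers only the first possibility. Selecting missense changes removed obvious nulls, and selecting essential genes removed those needed only above the standard culture temperature.

She should return to all mutant-specific variants and restore nonsense, frameshift and canonical splice changes wherever they fall in a gene. A viable deletion at the usual temperature should carry no penalty.

The chains offer a better way to narrow the search. After staining nuclei and septa at both temperatures, she should favor genes for cell separation and related processes, such as wall synthesis and cytokinesis. Her five clones should include good matches under each explanation, because the sequence alone cannot establish which applies.

Rescue by the wild-type copy, but not the mutant copy, would identify the gene. She can then try deleting it in the parent at 25 °C. A deletion that fails only when warmed, and recovers on re-expression, demonstrates a temperature-dependent requirement.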